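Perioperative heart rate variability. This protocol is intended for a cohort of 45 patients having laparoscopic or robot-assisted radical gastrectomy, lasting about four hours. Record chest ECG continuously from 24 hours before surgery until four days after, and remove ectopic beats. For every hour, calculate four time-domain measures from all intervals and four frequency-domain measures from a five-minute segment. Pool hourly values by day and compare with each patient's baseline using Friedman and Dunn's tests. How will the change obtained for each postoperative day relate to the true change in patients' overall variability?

The change obtained for each postoperative day should closely track the true change in that day's average variability, in both direction and approximate size. A fall after surgery and any return towards baseline will be resolved to about a day.

Variability does follow a daily rhythm, with vagal measures usually higher during sleep. For this to bias the comparison, baseline and postoperative values would have to sample different parts of the clock, as when an afternoon recording is compared with an overnight one. Here the baseline and each postoperative day cover a full 24 hours, so every hour is represented equally. If surgery flattens the night-time rise, that is a real loss of variability and properly contributes to the daily value.

The five-minute spectral segments are individually noisier than the whole-hour measures, but pooling 24 per day smooths much of that noise. Friedman and Dunn's tests compare patients with themselves, which accounts for stable differences between individuals. Report each day's change from baseline for all eight measures.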